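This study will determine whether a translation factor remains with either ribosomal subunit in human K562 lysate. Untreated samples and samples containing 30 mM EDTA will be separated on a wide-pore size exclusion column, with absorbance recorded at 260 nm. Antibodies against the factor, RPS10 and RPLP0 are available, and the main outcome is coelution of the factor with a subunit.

Subunit positions will be defined by 18S and 28S rRNA in each run, since EDTA-loosened subunits elute slightly earlier. RPS10 will not define the treated small subunit, because this dose appears to detach essentially all of it, sending it into late fractions. RPLP0 is expected to detach partly. Collection and blotting will therefore continue through the late fractions. As the supporting evidence is qualitative and from one cell line, each marker will be checked against its rRNA before use. Late elution of the factor will not exclude binding.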